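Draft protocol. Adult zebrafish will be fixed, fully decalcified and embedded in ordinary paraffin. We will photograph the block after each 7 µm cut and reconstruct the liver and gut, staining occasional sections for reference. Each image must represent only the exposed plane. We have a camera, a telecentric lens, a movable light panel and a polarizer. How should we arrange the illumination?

Comments. Bone tearing the sections would be the usual concern, but full decalcification deals with that.

The harder task is to image only the surface of something translucent. A face-on view includes what lies below, so it is tempting to isolate the surface reflection as completely as possible. That reflection, however, probably conveys mostly finish and masks composition. In paraffin brain blocks, exact Brewster lighting suppresses depth but leaves faint tissue under knife lines, and a slight offset restores contrast.

Your fish could likewise lose organ boundaries at the exact angle, or appear to have enlarged organs if too much depth is admitted. The evidence comes from only a few brain blocks, so try the following on a spare fish.

1. Put the panel and camera on either side, about 57° from normal, with the block's long axis horizontal and the polarizer passing s-polarized light.
2. Expose liver and gut together. Without touching the camera or polarizer, raise the panel a few degrees and aim it down.
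3. Photograph several offsets on that face. Go farther if stripes overwhelm the organs, and return if buried tissue appears.
4. Fix the panel at the best contrast with negligible show-through, allowing some stripes.
5. Identify the organs from a matching stained section before assigning intensity rules. Brightness order can flip between brain tissues, so recheck yours after any lighting change.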